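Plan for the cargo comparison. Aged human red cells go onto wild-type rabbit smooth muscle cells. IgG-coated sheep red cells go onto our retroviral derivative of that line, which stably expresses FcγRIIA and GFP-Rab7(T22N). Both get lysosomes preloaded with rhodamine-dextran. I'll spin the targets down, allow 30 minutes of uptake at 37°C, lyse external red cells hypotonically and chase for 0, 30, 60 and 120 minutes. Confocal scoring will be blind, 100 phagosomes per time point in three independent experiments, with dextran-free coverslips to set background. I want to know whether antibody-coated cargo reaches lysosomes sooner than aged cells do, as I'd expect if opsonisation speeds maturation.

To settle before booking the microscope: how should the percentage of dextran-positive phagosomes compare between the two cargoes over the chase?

An aged red cell landing on a wild-type smooth muscle cell is engulfed at some point during the 30-minute pulse. Its phagosome acquires Rab5, exchanges it for Rab7 over the following minutes to tens of minutes, and then fuses with dextran-loaded lysosomes. Some phagosomes will already be well along this route when the chase begins. Brief hypotonic lysis should leave them largely undisturbed inside their host.

An IgG-coated cell enters through FcγRIIA and also reaches the early phagosome stage, but its host expresses Rab7(T22N). This dominant-negative mutant binds GTP poorly and ties up the machinery that activates endogenous Rab7. The phagosome therefore recruits too little of the effectors needed for inward transport and lysosomal fusion, and stalls just before the event being scored. The GFP fusion is an inhibitor of maturation, and cannot serve as a neutral marker.

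The size of the block depends on expression, and a stable line may retain some fusion. Even a partial block, however, could easily outweigh a modest head start from opsonisation, because it acts directly on the measured step. The mutant may also impair delivery of dextran to lysosomes during preloading, lowering the score further. Dextran-free coverslips would reveal neither effect.

The percentage of dextran-positive phagosomes should therefore climb steadily for aged cells, while remaining lower and rising slowly for IgG-coated cells, with the clearest gap probably at 60 and 120 minutes. That would say nothing reliable about opsonisation, because cargo and Rab7 function change together. Before booking the microscope, obtain a line expressing FcγRIIA without the mutant and feed both cargoes to it, ideally using human red cells for both. The T22N line can then serve as a control for inhibited fusion.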